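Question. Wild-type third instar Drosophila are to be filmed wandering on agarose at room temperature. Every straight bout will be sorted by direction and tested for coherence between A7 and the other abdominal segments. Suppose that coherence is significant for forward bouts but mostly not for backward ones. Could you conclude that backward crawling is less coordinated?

Model answer. The comparison sets a common, sustained activity against an infrequent, short one. Significance depends on the amount of data as well as the strength of a relationship, so the activity with fewer cycles can fail the test while being equally orderly.

Wandering larvae make long forward runs, but usually only one or two backward waves at a time. The design is therefore biased toward making reversal look disorganised, and the conclusion does not follow.

A fair test needs longer backward records. A single dental floss filament, tied to constrict the thorax and left in place, provides bouts of 3–10 waves, though its mode of action is unknown. Select straight ones and compare them with forward runs cut to the same number of cycles. Expect orderly backward lags of about a tenth of a cycle per segment, which on limited evidence resemble those of the isolated nervous system.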